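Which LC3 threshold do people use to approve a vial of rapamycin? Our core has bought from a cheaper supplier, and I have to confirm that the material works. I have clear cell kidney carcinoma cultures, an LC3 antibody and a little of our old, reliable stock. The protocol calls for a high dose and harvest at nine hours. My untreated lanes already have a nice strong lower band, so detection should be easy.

No universal threshold exists, and you should not assume the band will get stronger. That heavy untreated LC3-II band may indicate rapid basal autophagy. In such cells, mTOR inhibition can speed the destruction of autophagosomes more than their production, so a good vial can weaken the band within hours. Support for this comes from high-dose temsirolimus in a single line, so check it with your rapamycin.

Let the old stock tell you which way LC3 moves. Run it on at least three separate occasions with identical dose, timing, medium and subconfluent density, and use its drug/vehicle ratios as your acceptance range. Include 40 µM chloroquine with and without drug, and watch for cell death.

If the old stock lowers LC3, the new vial should bring both LC3-II/actin and the fraction of punctate cells down into that range. Chloroquine must block the drop, which ties it to lysosomal degradation. Also require loss of phospho-S6 in the chloroquine-free drug lane. If the old stock fails, or chloroquine alone builds up no LC3, repeat the run.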